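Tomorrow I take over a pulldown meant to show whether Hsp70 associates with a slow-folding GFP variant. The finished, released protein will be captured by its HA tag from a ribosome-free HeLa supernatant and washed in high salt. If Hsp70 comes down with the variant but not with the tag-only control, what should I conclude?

I would hesitate if the bait were still attached to ribosomes. Salt-washed human ribosomes stalled on luciferase carry Hsp70 that contacts the large subunit itself, so that sort of sample needs a chain-free comparison before the chain gets the credit.

My bait has been released, and the supernatant contains no ribosomes to bring Hsp70 along. The tag-only sample accounts for sticking to the tag or beads. I'll match inputs and washes, confirm bait recovery and, if Hsp70 appears only with the variant, report that the two are associated.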